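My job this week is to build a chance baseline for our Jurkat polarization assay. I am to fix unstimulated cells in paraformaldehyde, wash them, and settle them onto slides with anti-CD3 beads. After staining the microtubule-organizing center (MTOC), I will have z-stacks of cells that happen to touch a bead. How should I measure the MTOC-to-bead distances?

These cells are fixed before they ever meet a bead. Living Jurkat cells can engulf anti-CD3 beads, so that a short distance may reflect uptake, but a fixed cell cannot engulf anything. That concern belongs to any samples we stimulate alive. For this baseline, ordinary measurement is right. I will choose random fields, take every cell touching a single bead, and mark the MTOC and bead center. Then I will calculate their three-dimensional separation using the calibrated voxel size and report the whole distribution.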